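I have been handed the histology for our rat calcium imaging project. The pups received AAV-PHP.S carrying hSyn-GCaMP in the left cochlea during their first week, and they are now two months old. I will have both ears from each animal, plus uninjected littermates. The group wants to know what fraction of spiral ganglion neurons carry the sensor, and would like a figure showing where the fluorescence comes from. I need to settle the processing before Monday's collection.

My first thought was to count green neurons in cryosections, but that trusts hSyn to keep the sensor neuronal. In gerbils injected as neonates, this capsid and promoter can label most inner hair cells (IHCs) too. A thin mid-modiolar section crosses their row and catches only a few per turn. I need thick slices that show the row alongside its neurons.

I will fix both cochleae in 3.7% formaldehyde for one hour and decalcify in 0.12 M EDTA for seven days. Then comes the choice that matters most: I will cut 220 µm vibratome sections perpendicular to the modiolus, at 0.02 mm/s and 0.6 mm amplitude, keeping one per turn with both populations.

After two hours of blocking in 16% goat serum with 0.6% Triton, the slices get 72 hours at 4°C in chicken anti-GFP (1:500), which recognises GCaMP, guinea pig anti-parvalbumin (1:200) for neurons, and rabbit anti-calretinin (1:500) for IHCs. Some neurons also contain calretinin, so position matters. Secondaries take 48 hours, followed by clearing and mounting in FOCM.

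I will collect 30 µm confocal stacks at 40×, stepping 1 µm through neurons and 3 µm through IHCs. I need total and positive neurons per ganglion volume, and total and positive IHCs per 100 µm of row. An IHC counts as positive above the non-neural background mean plus two standard deviations.

Cell loss could flatter my percentages, so each cell type gets three density ratios. Survival is total over littermate control, transduction is positive over total, and yield is positive over control.

My expectation rests on limited gerbil work at one titre, so these counts must decide the matter for rats. I will try the processing on a spare ear first. Without extra markers, I should make no claims about glia or outer hair cells.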